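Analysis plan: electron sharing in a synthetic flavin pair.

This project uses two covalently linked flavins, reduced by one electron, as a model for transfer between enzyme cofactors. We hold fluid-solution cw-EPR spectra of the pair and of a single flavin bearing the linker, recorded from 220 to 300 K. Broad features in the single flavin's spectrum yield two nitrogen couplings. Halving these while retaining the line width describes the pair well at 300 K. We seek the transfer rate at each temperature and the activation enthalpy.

The model will exchange protons as well as nitrogens. Transfer averages unresolved proton couplings, and this narrowing can offset finite-rate broadening. The agreement at 300 K therefore establishes neither fast-limit exchange nor the adequacy of a nitrogen-only model.

We will record frozen-solution ¹H ENDOR of both compounds and transfer the monomer's couplings if the spectra match. DFT couplings will be checked by simulating the ENDOR, with the spin fraction on the flavin adjusted if necessary. The largest isotropic proton couplings will enter the two-site model, each acting only while its site holds the electron.

To avoid counting protons twice, we will refit the monomer's residual width at each temperature using that model with negligible exchange. With these widths fixed, only k will vary. A 5% rise in root-mean-square deviation will define its uncertainty.

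Near-infrared comparisons will check for coherent delocalization, which would invalidate the model. Eyring analysis will omit temperatures where a delocalized control of similar size broadens. Because this approach has had little testing, we will also report proton-free fits to measure the bias.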